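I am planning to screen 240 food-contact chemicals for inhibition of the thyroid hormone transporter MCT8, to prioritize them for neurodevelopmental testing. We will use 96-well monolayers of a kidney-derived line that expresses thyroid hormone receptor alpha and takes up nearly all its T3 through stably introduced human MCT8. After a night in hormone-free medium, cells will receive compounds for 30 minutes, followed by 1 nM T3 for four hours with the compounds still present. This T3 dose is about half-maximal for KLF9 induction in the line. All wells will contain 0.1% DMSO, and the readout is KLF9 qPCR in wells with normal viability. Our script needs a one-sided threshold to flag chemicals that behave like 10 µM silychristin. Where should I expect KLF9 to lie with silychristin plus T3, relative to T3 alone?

KLF9 is a direct target of the thyroid hormone receptor, and silychristin inhibits MCT8 at concentrations well below 10 µM, so the straightforward prediction is less T3 entry and less induction. There are a few ways that could fail in your setup.

MCT8 also carries hormone outward, so blocking it could trap T3 and raise the signal. However, your cells spend the night without hormone and meet the inhibitor before T3, leaving little to trap. Another transporter could bypass the block, but you have established that nearly all uptake goes through MCT8.

A saturated receptor could hide reduced uptake, but 1 nM is about half-maximal in your line, where the response is sensitive to a fall in intracellular T3. Residual entry over four hours could let inhibited cells partly catch up. Because silychristin stays present and the transcript reflects exposure over the preceding hours, that might narrow the difference, but should not reverse it.

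Finally, silychristin could have some separate effect on KLF9, but it would need to induce the gene strongly to outweigh the loss of T3, and nothing here suggests that. Matched DMSO and your viability filter address solvent effects and overt toxicity.

You should expect KLF9 to be lower with silychristin plus T3 than with T3 alone, probably much of the way down toward the no-T3 baseline. I am highly confident of the direction and less sure of the size. Set the script to flag decreases in normalized KLF9 expression, which means a higher ΔCt if you calculate it as KLF9 Ct minus reference Ct. Treat flagged chemicals as candidate MCT8 inhibitors until a direct T3 uptake assay confirms them, since a receptor antagonist could give the same result.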